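Dear student,

A control that pushes in the same direction as your treatment makes the treatment look smaller than it is.

Immunologists tracking cells in collagen droplets put equal attractant inside and outside to abolish the gradient. Cells can still drift outward, possibly because collagen adsorbs some attractant. Subtracting this drift can understate their response to a real gradient.

Microscopists use sensors whose fluorescence lasts longer under tension. A version missing one anchor should feel no force, yet in tissue it can read longer than the intact sensor, possibly through altered shape. Subtraction then implies negative tension. Each supposed zero carries a signal of its own, which brings me to your plan.

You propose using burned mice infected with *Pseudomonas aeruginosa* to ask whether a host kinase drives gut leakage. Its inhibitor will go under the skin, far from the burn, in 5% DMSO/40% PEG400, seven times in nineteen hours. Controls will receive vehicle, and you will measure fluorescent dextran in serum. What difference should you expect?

Your only baseline is itself a substantial intervention, and whatever it accomplishes goes uncredited to the treatment. The vehicle is your uniform attractant, or your unanchored sensor. On this schedule, expect it to remove roughly half the leakage, though the evidence for that size is thin. The inhibitor may then add little, and you could wrongly acquit the kinase.

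Those researchers can turn to other references, but your vehicle acts in both arms, and matching cannot bring back the lost disease. PEG400 inhibits *P. aeruginosa* at this concentration, and the mixture can lower organ counts and inflammation from a remote site. So put inactivity ahead of solubility. Try 10–20% aqueous hydroxypropyl-β-cyclodextrin, check growth curves, and pilot all seven injections against saline in infected mice. Adopt it only if leakage barely shifts, and carry both controls forward.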